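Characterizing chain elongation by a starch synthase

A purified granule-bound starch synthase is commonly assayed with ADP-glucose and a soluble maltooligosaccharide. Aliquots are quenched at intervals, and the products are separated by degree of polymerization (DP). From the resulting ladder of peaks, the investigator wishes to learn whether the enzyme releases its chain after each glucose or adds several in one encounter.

The answer can depend on the starting chain. The barley enzyme looks distributive on short acceptors, accumulates DP7, and appears processive from about DP8, where it is roughly three times as active. A brief maltotriose reaction can thus miss processivity, while DP7 alone can mimic it because its products outpace it.

Begin by measuring initial rates across lengths at equal molarity. Choose an acceptor at or beyond any jump, and run maltotriose beside it, sampling from a few percent conversion until the donor runs out.

Next, predict both ladders without retention by integrating dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Here c denotes molar concentration and k the relative rate measured below acceptor saturation. Match prediction to observation by total glucose incorporated, and try several values for unmeasured rates.

An excess early tail, formed while the acceptor still exceeds its first product, suggests processivity. Confirm that the share of products with multiple additions stays positive when extrapolated to zero conversion.

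Evidence for the DP8 boundary is indirect and limited to one enzyme, so locate it afresh and report each length separately.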